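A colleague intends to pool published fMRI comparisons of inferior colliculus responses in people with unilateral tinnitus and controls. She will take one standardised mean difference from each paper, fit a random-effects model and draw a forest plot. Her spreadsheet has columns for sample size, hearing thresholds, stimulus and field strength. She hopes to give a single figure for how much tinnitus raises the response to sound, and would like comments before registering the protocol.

Ask for each cohort's effect under different outlines and voxel rules before pooling anything. The same scans can show a significant patient excess with hand-drawn outlines and per-condition voxels, and no significant overall excess with a shared template and fixed voxels. How widely this occurs across cohorts is not known. A random-effects model allows for scatter between papers, but cannot remove the influence of an analysis choice that most of them share.

The protocol needs these steps.

1. Record outline type and voxel rule in separate columns. Comparing papers on these columns is only a start, since their participants and scanners also differ.
2. Ask authors to re-extract responses from their existing images with both a template and individual outlines drawn blind to group. Give this request priority, as the outline is likely the more influential choice.
3. Specify one model and one voxel rule for that comparison. A practical option is the top 10% of each outline on the participant's F-test of all sound conditions against silence, expressed as percent change from those voxels' baseline.
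4. Request per-condition selection as well, with each outline held constant.
5. Collect means and standard deviations for each side. The outline alone can shift the left colliculus response regardless of tinnitus side, while the right still needs testing.
6. Pool each of the four versions separately over the same cohorts. They share participants and must never enter one model as independent studies.
7. Compare the pooled sizes and confidence intervals, changing one choice at a time. Losing significance does not itself show that an effect has shrunk.

Cohorts with only one analysis belong in a separate, provisional summary. If the four pooled estimates clearly diverge, she should report them all as method-dependent, and if they are too imprecise to compare, as provisional. She should register the amended protocol and headline a single figure only if they agree with usefully narrow intervals.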